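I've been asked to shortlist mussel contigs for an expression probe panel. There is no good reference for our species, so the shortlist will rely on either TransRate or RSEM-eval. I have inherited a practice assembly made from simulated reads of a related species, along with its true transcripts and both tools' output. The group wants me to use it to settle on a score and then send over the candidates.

I should compare the tools both with and without their bottom-scored contigs before letting either choose probes. A correct contig can lose its reads to a longer one that contains it and land at the bottom. My accuracy measure won't see that redundancy, so a single correlation could choose our tool mostly for how it treats spare copies.

I'll start with reciprocal best alignments to the truth. Contigs without a partner get their own count, as I can't assume they're wrong. For the others, P is correct bases over contig length, R is correct bases over transcript length, and accuracy is 2PR/(P + R).

Then I need scatterplots to see whether the lowest scores stretch across to high accuracy. I'll mark the TransRate minimum and provisionally mark RSEM-eval impacts of zero or less, checking that boundary against assigned reads. Any clamping stays in the plots. Are the accurate marked contigs nearly readless and contained in others? I need to look, since bad joins could be down there too.

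Now comes the part that matters most. I'll calculate the two Spearman coefficients across all partners, with ties given average ranks. I'll repeat that after taking out everything marked by either tool, keeping the rows identical. My table will show both analyses, each with its contig count, coefficients, difference and paired bootstrap interval, plus the marking rules and the number marked per tool. I mustn't send only the reduced set, because the scores themselves selected it.

If one tool leads both times, I'll use it. If not, I'll tell the group that the ranking hinges on bottom-scored contigs. The full result speaks to sorting the raw assembly, and the reduced one to sorting candidates with read support, so I'll state which use our shortlist assumes. One simulated assembly won't establish that either tool is better in general.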